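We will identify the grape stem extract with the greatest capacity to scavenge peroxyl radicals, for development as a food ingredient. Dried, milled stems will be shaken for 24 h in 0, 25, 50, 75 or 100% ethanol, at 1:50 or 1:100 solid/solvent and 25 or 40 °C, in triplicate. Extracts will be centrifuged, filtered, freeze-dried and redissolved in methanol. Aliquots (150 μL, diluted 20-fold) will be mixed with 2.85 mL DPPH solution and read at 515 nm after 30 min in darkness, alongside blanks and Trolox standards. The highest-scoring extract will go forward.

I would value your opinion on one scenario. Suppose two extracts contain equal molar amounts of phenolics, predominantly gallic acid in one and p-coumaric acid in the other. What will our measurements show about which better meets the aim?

DPPH is a stable, sterically hindered nitrogen radical. In methanol, phenolics bleach it largely through electron transfer coupled to proton loss, so a 30-minute reading favours easily oxidised compounds with adjacent hydroxyl groups. Peroxyl radicals are much more reactive oxygen radicals and can take hydrogen from phenols that barely touch DPPH.

Gallic acid has three adjacent hydroxyl groups and rapidly reduces several DPPH molecules per molecule. With its single phenolic hydroxyl, p-coumaric acid reacts very poorly. Your gallic acid extract will therefore score far higher, and the p-coumaric acid extract may read close to the blank, apart from its minor constituents.

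Does the choice of radical matter to your decision? It would matter little if the extracts held different amounts of the same phenolic mixture, because most assays would then rank them alike. Here the amounts are equal and only the chemistry differs. Peroxyl radicals are trapped effectively by p-coumaric acid, and in an aqueous peroxyl assay such as ORAC I would expect it to match or exceed gallic acid per mole. The large DPPH advantage could therefore vanish or reverse. Trolox calibration and triplicates cannot correct this, since the difference lies in the reaction being measured.

Your measurements will thus select the gallic acid extract without establishing that it better meets the aim, and you could discard the better peroxyl scavenger. Varying ethanol from 0 to 100% makes this a practical risk, because it changes which phenolics are extracted as well as how much.

I recommend ranking the extracts by ORAC, using AAPH to generate peroxyl radicals and expressing results as Trolox equivalents per gram of dried extract. Keep DPPH as a secondary measure. Then test the leading candidates for inhibition of oxidation in the intended food, where reaction speed and partitioning into fat will also affect performance.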